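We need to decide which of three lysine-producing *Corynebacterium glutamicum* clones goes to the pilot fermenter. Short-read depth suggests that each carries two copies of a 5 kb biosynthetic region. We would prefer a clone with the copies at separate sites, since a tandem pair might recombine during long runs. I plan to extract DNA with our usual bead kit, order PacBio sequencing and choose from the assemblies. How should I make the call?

A quick assembly could merge the two copies or misplace them, sending the wrong clone to the fermenter. Bead lysis can leave this organism's DNA at 2–8 kb, whereas reading across a tandem pair takes more than 10 kb. Extra coverage will not lengthen those molecules, and simply switching to detergent may leave the cells unopened.

Prepare longer DNA with detergents plus Zymolyase. Its familiar substrate, yeast glucan, is missing from your bacterium, but the commercial material includes protease too. The combination can deliver approximately 20 kb. The protease's contribution is only a likely explanation, and experience across strains is scarce, so first try one clone with and without the enzyme. Keep the whole formulation, and avoid swapping in pure glucanase.

1. Harvest a saturated overnight culture (25 ml of LB) for 5 minutes at 4,000 × g.
2. Resuspend in 2 ml of lysis mix containing 30 units of Zymolyase 100T, 5 mM DTT, 250 mM NaCl, 2 mM EDTA, 1 mg/ml RNase A, 2% (w/v) SDS, and 2% (v/v) each of Tween-80 and Triton X-100.
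3. Heat for 30 minutes at 50°C, which is intended to help the protease act.
4. Allow another 3 hours at 37°C with occasional slow inversion. The mixture should turn viscous.
5. Clean it with phenol:chloroform:isoamyl alcohol and recover the DNA with isopropanol. Protect its length by inverting and using wide-bore tips.
6. Confirm quantity by fluorometry and size on a low-percentage gel. Low recovery without thickening suggests that lysis failed, while a smear beneath 10 kb suggests sheared or degraded DNA. Resolve either before submitting.
7. Request libraries that preserve long inserts, and inspect the actual read lengths, since good input does not ensure long reads.
8. Call a tandem pair when reads cross both copies and reach unique sequence on either side. Call separate sites when each copy is spanned with its own distinct flanks.

Advance a clone with direct support for separate sites. Treat any clone lacking spanning reads as unresolved.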